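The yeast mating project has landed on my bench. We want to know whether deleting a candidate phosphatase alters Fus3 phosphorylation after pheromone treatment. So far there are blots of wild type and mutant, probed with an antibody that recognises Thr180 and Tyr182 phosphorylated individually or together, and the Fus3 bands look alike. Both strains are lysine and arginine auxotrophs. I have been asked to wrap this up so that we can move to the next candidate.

Suppose this phosphatase removes only one of the two phosphates. Deleting it would raise doubly phosphorylated Fus3 at the expense of the single form, and our antibody would report much the same total. I cannot discard the candidate on that basis.

The auxotrophies make SILAC convenient. I will grow wild type light and mutant heavy, stimulate both, mix equal protein and digest, after checking that the protease leaves both sites and the epitope together. Beads bearing the same antibody will retrieve the phosphopeptides. In the mass spectrum I should find two light/heavy pairs, offset by one phosphate, or 79.97 Da.

Each pair gives its own mutant/wild-type ratio. I will divide both by the ratio for a separately captured unmodified Fus3 peptide, which matters because pheromone signalling also affects Fus3 abundance. More double form with less single form would reveal an effect the blot concealed.

I do not yet know that this happens here, so I will replicate with the labels reversed. Identifying the residue in the single form will require MS/MS.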